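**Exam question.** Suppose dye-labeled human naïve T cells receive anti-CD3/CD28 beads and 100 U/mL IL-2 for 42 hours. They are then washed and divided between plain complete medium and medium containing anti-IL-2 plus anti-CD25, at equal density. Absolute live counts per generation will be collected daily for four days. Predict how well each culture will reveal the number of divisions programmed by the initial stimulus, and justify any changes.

**Model answer.** The experiment tries to isolate an internal program by eliminating an external signal, but that signal also maintains viability. Wherever a control has this double effect, removing the confounder removes the subjects as well, and measurements deteriorate with time.

In plain medium, secreted IL-2 can influence division by an amount that varies with donor and density. Under blockade that influence is suppressed, but the cells die. Early means should be usable, whereas late means will rest on too few cells to establish a plateau. Either culture could therefore give the wrong burst size.

A third culture should contain 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab and 31.6 U/mL IL-2. It is an empirical finding that this dose, around triple the neutralizing capacity, promotes survival without prolonging division. Signaling through the remaining receptor chains might suffice for survival alone, but this has not been established.

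For each generation i, calculate the cohort number C_i = N_i/2^i from the live count N_i. Late ΣC_i should be higher than with antibodies alone, while mean division number, Σ(i × C_i)/ΣC_i, should agree wherever both cultures have enough cells. Provided it does, the third culture's maximum mean estimates the programmed burst.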